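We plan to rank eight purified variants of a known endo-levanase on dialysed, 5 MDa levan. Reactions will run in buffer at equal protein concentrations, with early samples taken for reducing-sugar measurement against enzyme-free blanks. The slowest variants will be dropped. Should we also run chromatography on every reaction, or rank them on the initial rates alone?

**Best answer**

Rejecting candidates on one readout is risky when the signal requires something beyond the ability being tested. An injured rat, for example, can score zero on a rotating rod because it won't try, even though it could hold on.

Levan plates have such a gap. Scoring clear halos requires digestion to make the agar transparent, but an active endo-levanase can cloud it instead. That is why both appearances count as candidates there, pending chromatography of agar plugs.

You, however, are measuring reducing sugar in solution. Hydrolysing a bond in the chain creates a reducing end, whether or not the fragments are small enough to look clear. Your signal follows the reaction itself, so partial digestion registers. Subtract the blanks, fit the early linear slopes, and rank on initial rates alone.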